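Does a destructive treatment necessarily destroy a signal? In assays that count membrane vesicles bearing two surface proteins, the detergent Tween-20 can raise the reading it was meant to abolish. Each vesicle probably breaks into several pieces that still carry both proteins.

Likewise, alkali separates DNA strands, so it ought to defeat sequencing preparations that need them paired. Yet some cleaned alkaline extracts of diagnostic tuberculosis cultures sequence well. Enough DNA survives or re-forms, by an unknown route. In both cases, what is detected outlasts the damage.

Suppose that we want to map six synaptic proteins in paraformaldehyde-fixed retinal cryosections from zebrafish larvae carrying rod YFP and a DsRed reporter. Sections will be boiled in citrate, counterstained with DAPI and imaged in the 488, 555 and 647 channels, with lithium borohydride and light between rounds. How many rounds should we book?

The obvious answer, two, counts on processing to empty every channel, although signals can withstand treatments that ruin much else. Heat and bleach stand where detergent and alkali stood, and the reporters are the possible survivors. YFP would be read as a 488 stain and DsRed as a 555 stain, falsely placing up to four targets in reporter cells.

Both reporters can survive boiling that quenches GFP, and borohydride too. Nobody knows why, and experience varies between laboratories. Before booking, image unstained sections before and after both treatments at your staining exposure, alongside a treated non-transgenic sibling. Reserve the channel of any reporter that stays above background. If one persists, book three rounds. If both do, book six in far-red, checking for dye carryover each time, or stain non-transgenic siblings instead.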